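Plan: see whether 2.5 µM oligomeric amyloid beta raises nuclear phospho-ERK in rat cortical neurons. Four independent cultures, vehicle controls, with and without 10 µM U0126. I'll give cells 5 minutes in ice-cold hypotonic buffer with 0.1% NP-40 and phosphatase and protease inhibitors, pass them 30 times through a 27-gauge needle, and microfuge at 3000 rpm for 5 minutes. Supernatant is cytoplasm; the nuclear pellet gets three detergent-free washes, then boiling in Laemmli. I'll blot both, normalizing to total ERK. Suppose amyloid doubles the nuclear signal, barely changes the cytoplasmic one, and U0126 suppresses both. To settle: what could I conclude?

I first ask whether cytoplasm in the pellet could produce this pattern. Detergent, needle shearing and three washes should leave little, and whatever remains would carry the cytoplasmic phospho-to-total ratio, which barely changes. Carryover would therefore tend to dilute the doubling. To create it, amyloid would have to shift a highly phosphorylated pool selectively into the pellet, which I have no reason to expect.

Next I consider nuclei rupturing or leaking ERK during the washes. Some loss is likely, but both groups receive the same handling, and I am normalizing to the ERK that remains. Mixing would again tend to make the fractions look alike. Lamin B and GAPDH blots would document the separation, but the differing responses already argue against wholesale mixing.

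I would conclude that 2.5 µM oligomeric amyloid beta roughly doubles ERK phosphorylation, relative to total ERK, in the nuclear fraction, with little change in bulk cytoplasm at that time point. Suppression by U0126 shows that the signal depends on MEK activity. I would not claim translocation from this ratio alone, since import of active ERK and slower nuclear dephosphorylation could both produce it.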